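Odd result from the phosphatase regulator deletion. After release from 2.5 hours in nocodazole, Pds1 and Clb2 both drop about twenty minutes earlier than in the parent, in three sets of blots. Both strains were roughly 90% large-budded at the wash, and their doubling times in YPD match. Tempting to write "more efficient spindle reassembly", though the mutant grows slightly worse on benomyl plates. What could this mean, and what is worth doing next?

My bet is a checkpoint that is weaker or silenced too readily, perhaps through increased PP1 or PP2A activity. That would also explain the benomyl sensitivity. Your blots time APC/C activation, so they cannot establish faster reassembly, and large buds can hide cells already slipping.

First, keep both strains in nocodazole for five hours alongside a mad2 deletion, following Pds1 and rebudding. Early escape means defective checkpoint maintenance. Slippage is also common after washout, even in wild type, so film both strains with Mad2-GFP and Clb2-mCherry, comparing how often a Mad2 focus remains when Clb2 starts falling. Then film a release with a centromere dot and Spc42. Anaphase before biorientation, with extra missegregation, suggests more slippage or premature silencing, while earlier biorientation and accurate segregation would support your interpretation.

A drug-free alpha factor release will reveal any generally shorter metaphase, which doubling times can miss. For now, write "earlier Pds1 and Clb2 degradation after release".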